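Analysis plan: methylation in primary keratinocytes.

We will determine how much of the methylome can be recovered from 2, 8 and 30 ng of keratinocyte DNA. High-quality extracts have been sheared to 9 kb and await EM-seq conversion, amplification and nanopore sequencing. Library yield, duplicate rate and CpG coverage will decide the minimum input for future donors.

A quick reading would blame poor coverage entirely on scarce DNA, although routine denaturation (20% formamide, 85 °C) probably destroys some long templates. We will therefore substitute formamide for heat to raise yield.

Protected DNA, eluted in 6.6 µL, will receive 13.4 µL formamide to reach about 67%, followed by 10 minutes at 80 °C and immediate chilling. Because APOBEC tolerates the diluted solvent, the 100 µL deamination will follow without purification. Support for improved complexity is preliminary, so we will check both conditions on one split extract, matching PCR cycles and sequencing depth.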